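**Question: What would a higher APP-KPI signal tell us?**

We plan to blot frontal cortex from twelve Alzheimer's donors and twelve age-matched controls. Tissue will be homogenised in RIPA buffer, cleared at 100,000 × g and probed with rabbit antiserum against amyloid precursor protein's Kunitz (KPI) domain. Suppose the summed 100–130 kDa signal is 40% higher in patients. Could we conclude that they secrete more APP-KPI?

**Best answer**

You would be identifying a product by its position in a mixture of close relatives. Anything else that travels there gets credited to it. In purified LC3B reactions, for instance, a soluble intermediate can run with the lipid-attached protein and inflate the apparent yield.

Your window may hold two extras. Anti-KPI can detect a band near 100 kDa, possibly immature APP or the related APLP2, that antibodies to secreted sAPPα and sAPPβ don't recognise. Detergent also keeps full-length APP in your supernatant. Either could supply the increase with secretion unchanged.

Co-probe a 7.5% gel with mouse cleavage-specific anti-sAPPα in a second colour. Quantify only the KPI band overlapping the upper sAPPα band, and record the lower one as unidentified. Even a rise in that upper band means only more pooled APP-KPI, because full-length protein can run there too. Claim increased secretion only if a cleavage-specific antibody shows the rise as well.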